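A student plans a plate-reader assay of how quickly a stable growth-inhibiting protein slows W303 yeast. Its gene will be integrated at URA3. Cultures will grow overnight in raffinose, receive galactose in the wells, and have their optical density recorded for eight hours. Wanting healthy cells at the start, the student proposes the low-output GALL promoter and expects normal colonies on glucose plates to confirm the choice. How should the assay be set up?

A growth curve reflects all the inhibitor that cells contain, including any made before the inducer was added.

Question 1. Which promoter better protects the overnight culture?

Full-length GAL1 does. GALL has roughly 50-fold less induced activity, but it lets through more expression in raffinose, so the cells could be slowed before the first reading.

Question 2. Would healthy colonies on glucose, or a doxycycline system, settle the matter?

Neither would. Glucose keeps both galactose promoters tight and so conceals their difference. A standard doxycycline system is leakier than either in glucose, at about 1% of induced GAL1 output. Judge any alternative as a verified single copy driving a stable fluorescent protein in the overnight medium. Subtract the autofluorescence of reporter-free cells in that medium, then divide by the corrected signal of the same reporter under GAL1, induced overnight in log phase.

Question 3. What should the student build?

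The student should integrate one copy of the GAL1 construct, propagate it on glucose, and reserve raffinose for the culture immediately preceding the assay.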